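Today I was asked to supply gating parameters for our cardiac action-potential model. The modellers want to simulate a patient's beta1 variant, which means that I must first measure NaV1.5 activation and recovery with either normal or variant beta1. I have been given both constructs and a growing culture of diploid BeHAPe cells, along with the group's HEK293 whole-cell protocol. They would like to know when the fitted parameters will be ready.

The model needs curves, and the curves need seals, so my real bottleneck is membrane condition. If I follow the HEK293 protocol and triturate in fresh medium, these cells will tend to bleb, and I could finish with nothing to fit. Even normal beta1 won't rescue them.

That makes conditioned medium my first job. I'll let a flask reach confluence in IMDM with 10% serum, wait one further week, filter the medium at 0.22 µm and refrigerate it. Younger medium is untested, so I won't schedule around it.

I also need to order 10 µm nylon mesh, since our 40 µm strainers would leave clumps. A day after transfection, I'll detach with Versene, wash and resuspend in conditioned medium, and strain immediately, with very little pipetting. Sparse dishes will rest overnight in that medium.

Next morning, each dish gets roughly 30 minutes in bath, perhaps enough for one cell. This handling only partly helps, and I have no seal rate to plan from. I'll promise a date after a pilot day.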